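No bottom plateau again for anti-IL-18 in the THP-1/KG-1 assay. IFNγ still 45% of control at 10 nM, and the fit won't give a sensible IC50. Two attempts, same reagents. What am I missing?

Most likely, part of your IFNγ response is independent of IL-18. Stimulated THP-1 cells also release IL-1β, TNF and other mediators, and the stimulus itself may act on KG-1. However, if the curve is still falling at 10 nM, you may simply have stopped too early, particularly if the antibody has modest affinity or IL-18 output is high. Cytokine released beside responders can also be harder to neutralise than cytokine premixed with antibody. Anchoring to THP-1 CD64 may offset this, so an antibody that binds CD64 poorly, such as mouse IgG1 or an Fc-silenced format, could need roughly tenfold more than its premixed IC50 suggests, though this is uncertain for IL-18.

To separate these, run threefold dilutions from about 300 nM, with a matched isotype. Include a saturating independent blocker, such as IL-18BP-Fc at 1 to 5 µg/mL or anti-IL-18Rα, to define the true floor. Add each cell line alone with the stimulus, and titrate your antibody against recombinant IL-18 at about its EC80 on KG-1 alone.

If the independent blocker also leaves about 45%, your antibody is already removing the IL-18 contribution, and you should normalise to that floor. Adding IL-1Ra at about 1 µg/mL tests for an IL-1 contribution. TNF blockade is harder to interpret because TNF increases KG-1 responsiveness to IL-18.

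If the blocker reaches baseline and your antibody only gets there at higher doses, keep the wider range or use fewer THP-1 cells. Add the antibody 30 to 60 minutes before triggering IL-18 release. If it also performs poorly against recombinant IL-18, try a fresh lot and confirm that it neutralises mature human IL-18, since both attempts shared the same reagents. If it fails only in co-culture, preincubate it with THP-1 supernatant. Normal potency there points to difficulty intercepting local release. Poor potency suggests pro-IL-18 from dying cells may be consuming it, so try gentler stimulation.

For the existing runs, report 55% inhibition at 10 nM. Don't force the bottom to zero, and only fix it once you have measured the floor.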